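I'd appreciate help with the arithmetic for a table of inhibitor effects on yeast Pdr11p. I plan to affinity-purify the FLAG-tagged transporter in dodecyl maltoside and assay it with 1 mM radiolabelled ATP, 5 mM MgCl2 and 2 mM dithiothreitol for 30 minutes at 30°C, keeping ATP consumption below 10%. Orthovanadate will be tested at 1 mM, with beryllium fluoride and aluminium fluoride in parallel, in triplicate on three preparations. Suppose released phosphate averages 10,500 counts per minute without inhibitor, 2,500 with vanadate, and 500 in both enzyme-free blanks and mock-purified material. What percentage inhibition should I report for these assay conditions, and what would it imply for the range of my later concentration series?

The counted phosphate comes from enzymatic hydrolysis plus background in the labelled ATP. Mock material matches the enzyme-free blank, so host ATPases contribute little by that test, and 500 counts per minute should be subtracted from both readings. Consumption below 10% makes substrate depletion minor.

Some phosphate could be left behind during separation if vanadate interferes with molybdate extraction. Mimicking this effect would require losing four-fifths of the product, which is unlikely with ordinary separation and easily checked with a labelled phosphate spike.

Vanadate itself can oligomerise or be complexed and reduced by dithiothreitol, leaving less than 1 mM as the inhibitory monomer. That could shift the apparent potency, but substantial inhibition evidently survives, and the percentage remains valid for the stated mixture.

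Net activity falls from 10,000 to 2,000 counts per minute, so the table should report 80% inhibition at 1 mM added orthovanadate, with the conditions stated. Simple, complete inhibition would imply a rough IC50 of 0.25 mM, although one point cannot distinguish this from stronger inhibition with a resistant 20%. A half-log series from about 1 µM to 3 mM, plus zero, using freshly prepared mixtures at constant pH, would cover both possibilities.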